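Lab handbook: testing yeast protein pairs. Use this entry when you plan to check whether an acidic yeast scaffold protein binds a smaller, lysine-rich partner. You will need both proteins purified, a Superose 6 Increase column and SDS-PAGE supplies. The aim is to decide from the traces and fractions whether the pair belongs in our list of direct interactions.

1. Plan runs at both 5 mM NaCl and our usual salt. Even modest salt can hide charge-driven binding: adenovirus C5 hexon and human lactoferrin hold together at 5 mM but largely separate at 10 mM. Yeast pairs may differ.
2. For low salt, dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2. Salty stocks and phosphate add enough ions to defeat the test.
3. Mix with a twofold molar excess of the smaller protein and leave five minutes on ice. Check for precipitation, since aggregating proteins are unsuitable.
4. Run in matching buffer, including each protein alone to show where it elutes unbound.
5. Score co-elution on gels. A missing peak may only mean sticking to resin, so inspect a high-salt wash and re-equilibrate.
6. Confirm low-salt binding without resin to exclude a pure column artifact. This does not establish specificity or a cellular role.
7. Keep the usual salt if both buffers work, and test in solution if neither does. If only 5 mM works, raise NaCl gradually, work below the limit, and record the interaction with its conditions.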